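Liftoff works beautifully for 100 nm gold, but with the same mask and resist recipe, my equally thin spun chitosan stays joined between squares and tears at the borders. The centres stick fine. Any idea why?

Your chitosan is almost certainly coating the resist sidewalls. Evaporated gold arrives from one direction and leaves a break at each step, whereas a spun solution starts far thicker than its final 100 nm, so it can submerge the steps and dry into one continuous sheet. Chitosan doesn't dissolve in acetone, so that sheet has to tear. A cleaved cross section before liftoff should show the bridge under SEM.

I'd switch to etching. Spin a blanket film, neutralise it in about 0.1 M NaOH for a few minutes, rinse and dry. Pattern 1.5 µm of resist on top, clear the exposed chitosan in oxygen plasma, then strip in acetone. Time the etch on a scrap, since it also consumes resist. The resist must now cover the squares, so you'll need the opposite mask polarity or resist tone. Add any enzymes afterwards.

To keep liftoff, try much thicker resist, around 15 to 20 µm, so each square can dry isolated in a deep well. That's a starting point for Nafion and may not carry over to chitosan, so check your smallest squares on a scrap. More dilute chitosan and an undercut may also help, although liquid can still wick underneath. Dry below about 60 °C and finish with brief, gentle sonication. Expect somewhat ragged borders.

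If the squares sit on electrically connected gold, electrodeposition is neater still. Use about 1% chitosan near pH 5, with the gold as cathode at a few A/m², and calibrate thickness starting from 30 seconds. The local pH rise deposits it just on the electrodes.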